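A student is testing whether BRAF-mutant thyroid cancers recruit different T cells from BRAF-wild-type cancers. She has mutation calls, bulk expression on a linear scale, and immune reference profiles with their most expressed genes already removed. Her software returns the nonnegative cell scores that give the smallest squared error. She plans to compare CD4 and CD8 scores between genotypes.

**Question 1. What should she examine before testing genotypes, and why?**

She should correlate the two scores across tumors. Pearson r ≤ -0.3 suggests that massively expressed genes may be controlling the error and tipping signal between the similar references. Cleaning the references cannot catch tumor-specific extremes. If those genes track BRAF status, the artifact will mimic selective recruitment.

**Question 2. If that check raises a flag, should she simply add the scores together?**

No, because that abandons her question prematurely. She should first take every tumor's leading signature gene by expression, remove the union from all samples and references, and estimate again. She repeats this with the surviving genes until r exceeds -0.3, then compares genotypes using the new scores. Combined T cells are the fallback when anticorrelation endures or distinguishing markers disappear.

**Question 3. Does crossing the threshold show that the scores are correct?**

It does not, because she stopped on that criterion, which is only a heuristic. She should disclose both correlations and the removed genes, confirm that few were lost, and seek independent subset staining.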